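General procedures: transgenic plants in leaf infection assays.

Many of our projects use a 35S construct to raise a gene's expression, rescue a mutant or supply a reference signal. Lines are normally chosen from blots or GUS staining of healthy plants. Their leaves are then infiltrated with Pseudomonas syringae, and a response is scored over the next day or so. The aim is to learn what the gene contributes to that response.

Confirm expression in the infected leaves, against infected controls, whenever you score the phenotype. Healthy tissue can mislead in either direction, because 35S output may weaken, persist or strengthen after infiltration. Nobody knows why laboratories see different responses, and weakening is only sparsely documented, so establish what your construct does.

1. **Share tissue between the phenotype and expression assays.** This ties the two measurements together. One-day experiments should include a sample at 14 to 20 hours, although earlier times cannot be presumed safe. Test distant leaves separately if they matter, as they may behave differently.
2. **Run wild type and at least two independent lines.** A single insertion may be atypical. Take an untreated baseline and mocks at every time, so that effects of infiltration itself are visible.
3. **Assay both protein and transcript.** Infection could change production or breakdown. Choose references demonstrated to hold steady during infection, which rules out relying on another 35S reporter.
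4. **Work out two ratios for each harvest.** Retention equals infected transgenic level divided by mock transgenic level. Overexpression equals infected transgenic level divided by infected wild-type level, counting native and transgenic products together. The second is essential because native induction can abolish even a fivefold transcript advantage.
5. **Grade any staining by tissue.** Score midvein, secondary veins and mesophyll from 0 to 4, comparing treatments only within each, because cell density and vacuole size affect colour. Back this up with fluorometry or an immunoblot, since saturation masks losses.
6. **Limit claims to the tissues and times verified.** Where expression drops, a missing phenotype may mean insufficient protein, though a reduced amount can still rescue a mutant. If native-promoter and 35S reporters fade together, do not assume regulation specific to either promoter.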